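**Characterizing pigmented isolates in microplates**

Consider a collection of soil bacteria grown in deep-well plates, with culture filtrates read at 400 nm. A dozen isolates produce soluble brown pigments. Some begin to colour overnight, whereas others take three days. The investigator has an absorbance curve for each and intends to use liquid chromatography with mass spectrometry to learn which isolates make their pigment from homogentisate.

The usual choice is to harvest the whole plate once every producer is brown. However, free homogentisate can nearly disappear while colour is still developing, so early producers may test negative even on a sensitive instrument. Instead, harvest each well when its own absorbance first rises. Remove the cells, acidify and freeze at once, then analyse all samples together for m/z 167 in negative-ion mode. Because this timing has been established in few bacteria, check it with replicate wells collected on either side of each onset, at intervals of 12 h or less.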